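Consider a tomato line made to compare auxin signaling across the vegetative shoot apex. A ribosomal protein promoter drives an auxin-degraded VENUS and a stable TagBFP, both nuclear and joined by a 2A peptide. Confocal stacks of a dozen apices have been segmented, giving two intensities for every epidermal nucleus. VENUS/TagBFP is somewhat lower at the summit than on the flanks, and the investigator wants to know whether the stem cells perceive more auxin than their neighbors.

Map the ratio in a nondegradable line before comparing summit with flank. A 2A peptide yields the two proteins in equal amounts, but it does not guarantee a constant fluorescence ratio. In the Arabidopsis inflorescence meristem, pRPS5a-driven VENUS-2A-TagBFP reads lower at the center even without a degron, which mimics extra signaling. The cause is unknown, and the evidence covers only that design and tissue, so tomato needs its own baseline.

1. Build controls with the sensor's promoter, fluorophores, linker and localization. An auxin-insensitive degron is the closest match, but make a degron-free version too, in case of silencing. Confirm meristem expression in the generation you will image.

2. Image sensor and control identically, and calculate R = VENUS/TagBFP for each nucleus in one cell layer. Align apices by primordium position and on their centers, ideally using a CLV3 marker.

3. Divide each control apex's ratios by its peripheral median. Average across plants at matched positions, in bins fine enough to resolve the stem cells. Display this baseline, B(x), beside the sensor map.

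4. Calculate R′ = R/B(x), and map signaling as C − R′, using one constant larger than all ratios, such as 3. This correction is reasoned but unvalidated, and it assumes that both lines share the same multiplicative bias.

5. Calculate each plant's center/periphery ratio from uncorrected R. Divide the sensor mean by the control mean, and bootstrap plants from both lines for a confidence interval. Conclude that central signaling is higher only if the quotient lies convincingly below one.

6. Verify that applied auxin lowers the sensor ratio and leaves the control unchanged. Seek independent evidence, such as a FRET measurement of concentration, bearing in mind that degradation also depends on receptors.

A real signal and a baseline dip can coexist, and regions where the control is flat need no correction. Until a control is available, report the low summit ratio without assigning it a meaning.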